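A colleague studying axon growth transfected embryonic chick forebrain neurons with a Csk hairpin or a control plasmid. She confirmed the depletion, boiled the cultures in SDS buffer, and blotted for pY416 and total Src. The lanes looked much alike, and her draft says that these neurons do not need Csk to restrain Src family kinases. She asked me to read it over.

That conclusion is premature. Losing Csk can activate kinase near the plasma membrane while leaving the bulk signal almost unchanged, and dividing by total Src still mixes the pools. She should surface-biotinylate fresh, intact cultures and extract them in Triton without SDS, allowing the kinases to accompany labeled proteins onto streptavidin beads. She should then divide bead pY416 by input pY416 and compare each knockdown with its paired control. More signal on the beads with unchanged input would indicate a local response. Since the approach comes from mouse neurons, a chick pilot is warranted.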